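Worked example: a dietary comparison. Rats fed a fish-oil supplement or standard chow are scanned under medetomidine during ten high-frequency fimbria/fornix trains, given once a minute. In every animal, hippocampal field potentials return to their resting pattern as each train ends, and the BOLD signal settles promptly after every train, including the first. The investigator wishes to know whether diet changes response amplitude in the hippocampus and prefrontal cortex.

An ordinary comparison of group means is appropriate here. Averaging becomes misleading in such experiments when the first train sets off afterdischarges in some animals and not in others. Affected sessions show a long-lasting first hippocampal response and differ even on late trains, so they must be identified before treatments are compared. In this example, every first response recovers promptly, and the electrical recordings show no activity outlasting the stimulus. All sessions share one state. Dividing them at an arbitrary recovery time would only shrink the groups.

Express each response as 100 × (signal / baseline − 1), taking the 12 seconds before its train as baseline. Average the stable responses, from trains five to ten, to obtain one amplitude per animal and region, and inspect the first response separately. Compare the diets using all animals, for example with Welch's t-test, allowing for the two regions tested. Report each difference with its confidence interval. Examine time to peak as well, since timing can change while amplitude does not. State in the methods that no session showed afterdischarges.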